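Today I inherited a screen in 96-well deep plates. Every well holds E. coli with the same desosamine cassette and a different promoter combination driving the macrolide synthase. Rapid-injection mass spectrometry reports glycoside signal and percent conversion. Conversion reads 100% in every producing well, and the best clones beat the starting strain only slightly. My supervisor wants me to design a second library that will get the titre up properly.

What is missing from this plate? Every clone has the cassette, so I cannot see what the cassette costs. It could have wiped out most polyketide production, and the remnant would still read as fully converted. Another synthase library might then chase small gains while missing a tenfold one.

I need wells containing the same synthase without sugar genes. I also need molar concentrations, with individual standards and spiked recovery samples, because desosamine changes both ionization and extraction. Then I can take glycoside plus aglycone in the producer over aglycone in those controls.

If that fraction is near one, more synthase work is reasonable. If it is tiny, I will rebuild the host first. Any of rmlC, wecDE and vioAB must go, since they compete for TDP-4-keto-6-deoxy-D-glucose, while rmlA and rmlB stay. Then I will try more cassette copies and bring back the best promoters.

I will add 1:10 and 1:100 dilution plates and rank by absolute glycoside concentration. I don't know how well the benefit carries into deep wells, so each change gets three independent cultures beside its parent.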